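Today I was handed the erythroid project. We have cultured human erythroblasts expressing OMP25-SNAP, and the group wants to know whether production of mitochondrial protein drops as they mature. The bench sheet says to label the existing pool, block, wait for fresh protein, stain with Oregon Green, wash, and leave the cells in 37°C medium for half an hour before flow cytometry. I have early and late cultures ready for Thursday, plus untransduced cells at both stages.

Above all, I need a reading straight after the washes, before that warm half hour. Maturing erythroblasts clear mitochondria, and labeled protein reaching lysosomes can be digested or have its Oregon Green quenched. If late cultures clear faster, they will seem to make less, however precisely I match the timing.

I know this problem from one reporter in activated mouse CD8+ T cells, where signal fades over roughly half an hour to two hours. I cannot assume those kinetics here, so Thursday will be a time course.

After the old label, block and synthesis interval, I'll apply 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C, carrying untransduced and freshly blocked cells alongside. Then come two or three prompt cold washes, with five-minute spins at 4°C. One portion goes on ice and directly to the cytometer, with any essential marker staining kept short and cold.

The remainder gets 20 nM bafilomycin A or vehicle right away and goes back to 37°C for readings at 30, 60 and 120 minutes. Another tube gets 1 µM CCCP for two hours as a positive control for loss.

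Within each stage I'll gate on division number and old label. Subtracting the time-matched untransduced median from each subset's median gives S(t), and S(t)/S(0) gives retention. If dim cells appear only later and bafilomycin reduces them, that points to clearance, though I won't know whether the label was quenched or destroyed. Rescue may be partial.

Cold washing is only a sensible precaution and may leave free dye. Unless tagged cells clearly exceed both controls initially, I'll add washes or cut the dye. Any unavoidable rest must be minimal, with similar retention across subsets.

If specific signal proves stable, the bench sheet stands. Otherwise I'll compare stages using S(0), remembering that it includes earlier turnover.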